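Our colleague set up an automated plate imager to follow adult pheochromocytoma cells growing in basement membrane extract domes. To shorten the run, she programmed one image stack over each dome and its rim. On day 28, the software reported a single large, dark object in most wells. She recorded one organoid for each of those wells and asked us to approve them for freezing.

Those objects may be contracted webs of cells. In these cultures, organoids can emerge outside the dome from about day 14, beyond her imaging field. The evidence is thin, so she should check by tiling each well from wall to wall at 4×, through the dome's depth. She should count outside organoids, inside organoid-like structures and dense clusters separately, excluding clusters from the yield. Feeding should be done gently by hand, with the spent medium inspected. Before dissolving the dome, she should collect the medium and floor rinses, keeping any cluster apart.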